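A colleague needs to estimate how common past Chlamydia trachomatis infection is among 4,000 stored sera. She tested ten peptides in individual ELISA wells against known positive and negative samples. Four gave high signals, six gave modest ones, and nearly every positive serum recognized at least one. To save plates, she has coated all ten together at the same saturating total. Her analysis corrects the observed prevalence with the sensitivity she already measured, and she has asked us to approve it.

Most people would pool everything and reuse that sensitivity, but doing so probably underestimates prevalence. A shared well typically reads below the serum's best peptide, even with excess antigen, probably because antibodies seldom find identical neighbors for both arms. Strong panels may lose only a few points of sensitivity, while moderate panels can lose twenty or more.

She should start with the four strong peptides, each at a quarter of the total, and run this mixture beside individual wells with identical sera, conjugate and substrate. Weak and single-peptide reactors must be included. Laboratories disagree about how much small mixtures lose, so even this one needs checking.

After subtracting each serum's no-peptide background, she should set the mixture's own cutoff from negatives. A modest peptide belongs only if adding it gains more positives than it loses at matched specificity. She should then confirm sensitivity on independent sera against separate wells and the best single peptide. The final mixture's figures go into the correction: prevalence = (positive fraction + specificity − 1)/(sensitivity + specificity − 1).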